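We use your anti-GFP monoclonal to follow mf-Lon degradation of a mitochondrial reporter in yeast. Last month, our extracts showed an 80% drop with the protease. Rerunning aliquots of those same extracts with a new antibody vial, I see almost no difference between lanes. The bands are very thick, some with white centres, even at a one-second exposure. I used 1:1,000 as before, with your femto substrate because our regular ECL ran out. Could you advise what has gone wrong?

The femto substrate is almost certainly the cause. It needs far less antibody than regular ECL, and white centres appear where concentrated HRP has exhausted the substrate. Once both bands are saturated, even a fivefold difference can disappear. As these are the same extracts, this blot gives you no reason to doubt last month's result.

The quickest check is to wash the membrane in TBST three times for ten minutes and redevelop it with regular ECL, even a few borrowed millilitres. If the difference returns, you have your answer. Hollow or brown bands may not recover, so run a fresh gel for quantification, ideally with regular ECL and your original dilutions.

If you need to use femto, start with the primary at 1:5,000 to 1:10,000 and the HRP secondary at 1:100,000, assuming stocks near 1 mg/ml. The secondary is the more important change. Load about a quarter as much extract, and take several exposures with the imager's saturation warning on. Shortening the exposure alone will not correct substrate exhaustion.

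With either substrate, include the no-protease extract at 100%, 50%, 25% and 12.5% of your chosen load. The signal should fall in proportion, and an 80% drop will put your protease sample between the last two lanes. Normalise to a total protein stain such as Ponceau S, since an abundant loading control can saturate too.

A stronger new vial could be adding to the signal, though it is much less likely to be the main cause. Compare the concentrations on the labels, and if the bands remain too heavy with regular ECL, try 1:2,000 and 1:5,000. Should the dilution series be linear while your samples still look alike, check the aliquot identities and prepare fresh extracts.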